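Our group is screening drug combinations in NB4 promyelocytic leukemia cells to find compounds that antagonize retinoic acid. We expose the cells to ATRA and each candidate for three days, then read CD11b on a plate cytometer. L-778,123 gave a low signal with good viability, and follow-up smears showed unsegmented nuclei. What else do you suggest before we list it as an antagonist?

Screens usually confirm low CD11b by morphology, but L-778,123 can suppress both while differentiation continues. That evidence comes only from HL60, so test it in NB4. Compare Day 3 ITGAM, ITGB2 and JAML transcripts across untreated, drug-only, ATRA and combination wells. Strong, ATRA-like induction in the combination argues against a block. Also wash duplicates of both ATRA conditions at 24 hours, restoring ATRA to both if the pulse alone proves insufficient. Look for surface markers and respiratory burst, even without lobes. Reserve the label for compounds that also prevent transcript induction in living cells.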